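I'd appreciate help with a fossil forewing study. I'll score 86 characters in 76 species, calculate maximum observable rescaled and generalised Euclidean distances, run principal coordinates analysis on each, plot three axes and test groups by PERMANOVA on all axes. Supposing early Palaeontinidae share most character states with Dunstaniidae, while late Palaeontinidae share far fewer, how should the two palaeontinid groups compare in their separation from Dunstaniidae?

Both distances grow with character disagreement, so I start from the expectation that sharing more states with Dunstaniidae places a group nearer to it. What I need to check is whether anything else differs between the two comparisons enough to upset that.

Preservation is one candidate. Using the same dunstaniids as the reference doesn't make missing data cancel, because early and late wings could preserve different characters. Maximum observable rescaled distance uses only the characters comparable in each pair, while generalised Euclidean distance fills the gaps with an average difference, which can displace incomplete species. To reverse a contrast between most states shared and far fewer, however, the gaps would have to conceal a large part of the late group's differences or dominate the early group's distances. Nothing here suggests such lopsided preservation, and agreement between the two measures would be reassuring.

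The tests could also differ in group size and internal spread. PERMANOVA's pseudo-F and p-value depend on both, so they needn't rank separations faithfully, especially if there are few dunstaniids. Both comparisons could be significant despite very different distances. That affects how I'd report the separation, but it doesn't move the centroids. I'd compare centroid distances on all axes, although a contrast involving this many characters should also be prominent on the first three.

I therefore expect early Palaeontinidae to lie close to Dunstaniidae, perhaps overlapping them, and late Palaeontinidae to lie clearly farther away under both distances. The late comparison should have the larger centroid distance and probably the larger R² and pseudo-F. The early group may still differ significantly from Dunstaniidae, which would be entirely compatible with its being the more similar of the two.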